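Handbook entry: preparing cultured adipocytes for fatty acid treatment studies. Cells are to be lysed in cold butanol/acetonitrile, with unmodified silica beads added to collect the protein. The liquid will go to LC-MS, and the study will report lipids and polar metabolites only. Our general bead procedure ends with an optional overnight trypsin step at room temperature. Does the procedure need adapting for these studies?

1. Confirm what will be measured. Digestion matters when the bead-bound protein from cultured cells is analyzed, because a one-hour protocol with heat-stable trypsin at 60 °C identifies about 25–30% more proteins than room-temperature overnight digestion, despite more missed cleavages. These studies measure no proteins.
2. Extract as usual and draw off the liquid on a magnet. It leaves before any enzyme is added, so the digest cannot affect its lipids or metabolites.
3. Skip the optional digestion, since no peptides are needed, and submit the extract with the procedure unchanged.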